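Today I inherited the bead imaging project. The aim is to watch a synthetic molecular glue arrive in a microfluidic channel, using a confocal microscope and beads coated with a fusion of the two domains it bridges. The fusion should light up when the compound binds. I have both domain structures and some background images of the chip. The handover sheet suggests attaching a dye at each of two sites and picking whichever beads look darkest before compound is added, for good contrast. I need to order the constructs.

Picking the darkest beads could give me a sensor that stays dark. Two dyes may quench each other whether or not the glue is bound, so the double labelling that helps some antibody sensors could cost me contrast. A microscope, like a plate reader, sees only the quenching that binding releases.

I will therefore order one N-terminal label, ATTO520, followed by about eight flexible residues and whichever domain has more tryptophans. Those residues quench at close contact, so I will check their exposure. About fifteen flexible residues will lead to the partner, with a C-terminal tag for purification and attachment.

Before coating beads, I will measure equal sensor concentrations without glue (F0), at saturation (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden), with a solvent control. If Fden/F0 is near one, I will change or move the dye. If it is high but (Fsat − F0)/(Fden − F0) is small, release needs work.

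The layout rule comes from one pair in solution, so I will compare both orders on beads by Fsat/F0.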